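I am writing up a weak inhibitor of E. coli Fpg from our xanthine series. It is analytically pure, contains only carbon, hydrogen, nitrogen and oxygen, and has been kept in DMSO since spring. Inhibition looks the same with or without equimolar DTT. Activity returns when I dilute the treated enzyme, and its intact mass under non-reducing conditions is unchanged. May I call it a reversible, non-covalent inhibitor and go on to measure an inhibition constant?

Yes, you may. Inhibition that persists in DTT is misleading with thiones such as 2-thioxanthine, whose DMSO stocks can accumulate a disulfide that oxidises the zinc finger despite equimolar thiol. Your molecule has no sulfur, so it cannot make that species, and recovery on dilution with an unaltered mass supports your reading. Proceed with ordinary kinetics. Measure initial rates at substrate concentrations spanning Km and at several inhibitor concentrations, holding DMSO constant. Fit competitive, uncompetitive and mixed models globally, then report the best-supported model's constants with confidence intervals.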